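An effect can fade while an experimenter waits to measure it. In pooled screens for genes that make stem cells specialise, the strongest act within a day. Their cells then divide slowly and die more often while their neighbours multiply, so a late harvest loses the best candidates.

Yeast geneticists, meanwhile, pause cells partway through meiosis to inspect chromosome pairing. During a long pause some defective strains catch up, probably because the DNA breaks needed for pairing keep accumulating. The mechanisms differ, but both delays hide an early difference.

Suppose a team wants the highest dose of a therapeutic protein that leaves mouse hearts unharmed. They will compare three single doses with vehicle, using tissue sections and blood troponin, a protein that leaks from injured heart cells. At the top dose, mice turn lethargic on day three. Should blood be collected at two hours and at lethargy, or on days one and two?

Waiting for lethargy resembles the late harvest and the long pause, except that the heart need not recover for the evidence to vanish. Troponin can be high while mice seem healthy and normal once they sicken, probably because leakage slows and the blood clears. A damaging dose could pass.

The team should sample at about 24 and 48 hours, with matched controls, and at 6–8 hours if possible. Some laboratories see the rise end after 36 hours and others still see it at 48, so each model needs checking. Ordinary sections are no safety net, because an injured mouse heart can look normal under the light microscope.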